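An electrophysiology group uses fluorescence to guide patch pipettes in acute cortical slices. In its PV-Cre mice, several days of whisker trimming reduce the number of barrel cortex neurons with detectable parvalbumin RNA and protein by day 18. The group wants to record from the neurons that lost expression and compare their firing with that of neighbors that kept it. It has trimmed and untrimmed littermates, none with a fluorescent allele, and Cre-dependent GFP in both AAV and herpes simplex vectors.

The loss of parvalbumin is only days old, and Cre protein itself has not been measured.

**Question 1. Why does this matter for finding the cells under the microscope?**

It is natural to expect the virus to miss cells whose driver gene appears silent. However, recombination needs only enough Cre, which may linger or be replenished by transcription below detection. A promptly delivered virus can therefore make recently silenced neurons fluorescent without a reporter allele.

**Question 2. How should the group establish which cells it can reach?**

It should first measure the fraction of Cre-positive cells expressing parvalbumin in untrimmed littermates, which gives the driver's specificity. The essential test is then to stain both groups at the injection age for Cre with parvalbumin protein, and separately for Cre with parvalbumin RNA. For each mouse, the number of Cre-positive, parvalbumin-negative cells is divided by the number of all Cre-positive cells. A higher value after trimming, with no fall in total Cre counts, indicates access. Repeating this at other ages defines the window. Retention has only slender support, from neonatal prefrontal cortex, and its duration is unknown. If Cre is absent, the group needs an earlier injection or a permanent lineage label.

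**Question 3. How should it label, record and check the cells?**

It should inject the herpes simplex vector within that window and record about three days later, because AAV takes weeks to peak. Green cells are patched, filled with biocytin, and classified afterward by marker and transmitter. Rejecting parvalbumin-negative cells as leak would discard the very recordings wanted. Since whole-cell recording can wash out parvalbumin, counts should come from unpatched sections. Staining cannot reveal whether loss preceded injection.

Injected Cre-negative mice test for leak, while apoptosis staining and total neuron counts test for death. Finally, the excess of green, parvalbumin-negative cells over controls, divided by labeling efficiency, should roughly match the fall in parvalbumin-positive cells in the same region. A smaller value suggests that some affected neurons were missed.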